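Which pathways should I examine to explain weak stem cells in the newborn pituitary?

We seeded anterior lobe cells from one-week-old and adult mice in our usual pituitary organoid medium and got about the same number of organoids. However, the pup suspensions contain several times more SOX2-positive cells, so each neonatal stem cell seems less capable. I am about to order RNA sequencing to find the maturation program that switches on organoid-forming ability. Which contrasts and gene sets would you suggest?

Repeat the formation assay with both ages in a reduced medium alongside your usual one before ordering any sequencing. The usual factor-rich recipe was developed for adult glands and suppresses neonatal outgrowth. Dividing a suppressed count by a larger stem cell fraction then makes pup cells look weak. Under suitable conditions, expect them to be ahead per stem cell, perhaps by an order of magnitude, which would reverse your premise.

Keep your supplemented serum-free DMEM/F12 and add only RSPO1, EGF, the p38 inhibitor SB202190 and cholera toxin at your current concentrations. Pup cells need each of these. Drop noggin, A83-01, nicotinamide, SHH, IGF-1, FGF2, FGF8 and FGF10.

Make three or more independent suspensions per age, reserve a sample of each for SOX2 staining, and share the remainder between the two media at 10,000 cells per Matrigel dome. Give all four conditions the same feeding and counting days, and score before any passage.

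Use the reduced medium for your headline age comparison, show the complete medium beside it, and fit age, medium and their interaction in a model that accounts for shared suspensions. Present yield per seeded cell together with organoids ÷ (cells seeded × SOX2-positive fraction).

Make sure that the gap opens through pups improving while adults stay level, and that the organoids stain for SOX2 and lack pituitary hormones. If the yields behave otherwise, withdraw one factor at a time, note increases and decreases relative to complete medium, and try the indispensable factors in combination in both groups. The recipe has a narrow evidence base, and the combination is better supported than blaming any single ingredient.

Then choose your contrast. If the pups come out ahead, compare freshly isolated stem cells between ages and ask what makes the neonatal ones more active. Sequencing your present cultures would mix age differences with the response to an inhibitory medium.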